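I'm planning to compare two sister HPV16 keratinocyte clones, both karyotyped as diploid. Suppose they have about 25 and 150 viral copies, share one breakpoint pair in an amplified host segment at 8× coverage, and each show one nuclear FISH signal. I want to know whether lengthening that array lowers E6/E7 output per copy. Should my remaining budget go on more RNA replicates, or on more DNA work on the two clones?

Best answer: People will ask whether a ploidy difference distorts your copy estimates, but the karyotypes dispose of that.

Look instead at the assumption that a difference between two totals arose in the one place you know about. Totals carry no location, and a structure that grows without gaining boundaries becomes no easier for a boundary search to find.

A virus-only tandem array is such a structure. It has two host junctions whether it holds five genomes or a hundred, which is probably why low coverage can reveal an alternating virus-host array and overlook its companion. Your clones might have identical mapped arrays, with the extra 125 copies elsewhere. If those were silent, you would report a sixfold fall in output per copy from an array that had never lengthened. More RNA replicates would only tighten the error bars around that mistake.

Spend it on DNA. A shared breakpoint pair and a single signal don't show that the copies form one array, even with matching flank amplification.

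At the passage used for RNA, run a viral Southern with an enzyme that cuts HPV16 once, plus a non-cutter to check for episomes. Head-to-tail copies run at 7.9 kb. Multiply each clone's total by the proportion of signal in the predicted junction bands. Then do two-colour fiber-FISH, scoring around a hundred virus-positive fibers, flanked or not. Fibers break, so use the highest alternating counts to judge whether the mapped array really differs in length. Finally, compare fusion transcripts with total E6/E7 RNA to see whether that site accounts for the expression.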